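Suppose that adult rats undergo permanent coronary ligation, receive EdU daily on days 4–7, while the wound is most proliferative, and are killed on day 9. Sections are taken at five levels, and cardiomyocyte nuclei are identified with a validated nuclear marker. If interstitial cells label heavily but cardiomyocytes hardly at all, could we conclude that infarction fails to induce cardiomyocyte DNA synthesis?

The design takes one look, at a time chosen for the quickest responders. Until it begins, a delayed response is indistinguishable from an absent one. Methane-producing cultures, for example, can consume carbon-13 hexadecane weeks later than the ordinary compound, for unknown reasons, so the customary harvest finds little labeled DNA.

Here the interstitial cells set the date. They prove that EdU arrived, but slower cardiomyocytes could be wrongly declared unresponsive.

In adult male FVB/NJ mice, cardiomyocyte labeling peaks at approximately days 12–15 after permanent ligation, at only about 0.5% of border zone and 2% of infarct zone nuclei. The first week yields a tenth of that or less. A similar lag in rats is only a suspicion, but it limits the conclusion to little synthesis on days 4–7. Before claiming more, label separate groups in staggered four-day windows across three weeks. Keep the dose and the delay to harvest constant, and score thousands of cardiomyocyte nuclei, treating the two zones separately.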